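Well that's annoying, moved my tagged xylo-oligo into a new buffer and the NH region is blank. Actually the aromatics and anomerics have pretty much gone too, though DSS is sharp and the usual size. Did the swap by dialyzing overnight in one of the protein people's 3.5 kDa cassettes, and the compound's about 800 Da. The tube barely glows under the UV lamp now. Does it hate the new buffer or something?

The buffer is almost certainly innocent. An 800 Da compound passes through a 3.5 kDa membrane, and losing both the CH signals and the fluorescence, with normal DSS, fits it having dialyzed away.

1. Save the dialysis bath if you still have it, and check a concentrated portion under the lamp.
2. Recover the compound on conditioned C18, or graphitized carbon if it doesn't stick. Wash with water and elute with 25 to 50% acetonitrile, following the glow. Rotavap a large bath down first.
3. Lyophilize and dissolve directly in the new buffer.

If the bath went down the sink, you'll need fresh material. Use the cartridge for future swaps, keeping every fraction until you've seen the spectrum, and avoid protein desalting columns, which will lose it too.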